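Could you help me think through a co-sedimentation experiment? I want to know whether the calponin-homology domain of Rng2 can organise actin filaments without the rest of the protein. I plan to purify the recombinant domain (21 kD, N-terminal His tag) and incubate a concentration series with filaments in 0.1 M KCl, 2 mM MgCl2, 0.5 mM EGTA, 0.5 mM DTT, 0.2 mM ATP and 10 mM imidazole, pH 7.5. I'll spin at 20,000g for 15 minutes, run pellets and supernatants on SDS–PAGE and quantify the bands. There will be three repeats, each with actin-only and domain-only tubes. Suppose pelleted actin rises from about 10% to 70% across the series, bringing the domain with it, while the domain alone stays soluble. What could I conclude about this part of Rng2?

Let's follow the actin first. Single filaments mostly stay suspended at 20,000g for 15 minutes, so a rise from 10% to 70% means they have joined into larger assemblies. The domain stays soluble alone, making simple precipitation unlikely, although we need microscopy to distinguish bundles from tangles.

Now we follow the added protein, which still carries its His tag. Joining filaments requires two binding surfaces, self-association or reduced repulsion between filaments. A single small calponin-homology domain has no obvious second site, so even a weak extra contact could decide the result. Histidines are mostly uncharged at pH 7.5, but the tag and any basic linker residues become concentrated along a decorated, acidic filament, where weak contacts add up. Tags can also associate through trace metals, although EGTA reduces that possibility. Neither control tests this, since tag-assisted bridging would leave both control tubes looking exactly as described.

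We can conclude that the His-tagged construct binds and bundles or cross-links actin. Whether the native domain does so cannot be judged from this experiment. We should cleave off the tag and repeat the series, adding a high-speed spin to measure binding. If binding persists but low-speed pelleting disappears, the tag supplied the bridging. If both persist, the domain is sufficient in vitro.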